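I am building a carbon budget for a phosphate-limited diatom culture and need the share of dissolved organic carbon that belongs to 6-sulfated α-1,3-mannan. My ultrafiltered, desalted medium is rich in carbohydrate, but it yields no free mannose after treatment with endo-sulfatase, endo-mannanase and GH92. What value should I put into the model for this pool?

Most people would enter zero, but your result is inconclusive, since these enzymes can fail outright on unpurified exudate. First enrich the mannan by anion exchange, starting with a 1.35 M NaCl wash and a 2.5 M elution, then desalt and digest. Add an exo-acting mannose-6-sulfate sulfatase, because your three enzymes leave most mannose sulfated. Subtract an undigested control, calibrate with digested pure mannan, and divide the eluate's mannan mass by both measured fractional recovery and culture volume before converting to carbon. Accept a negative only if spiked mannan responds equally in eluate and buffer.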